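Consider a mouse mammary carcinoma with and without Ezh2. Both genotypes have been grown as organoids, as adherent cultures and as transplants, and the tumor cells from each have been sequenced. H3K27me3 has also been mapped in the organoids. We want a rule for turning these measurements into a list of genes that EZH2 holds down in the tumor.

A gene repressed by H3K27me3 can escape when its own locus loses the mark and suitable activators are present. Deleting Ezh2 leaves EZH1, so some marks can survive. Being a Polycomb target therefore does not guarantee induction.

Growth conditions can also change the outcome. In mouse lung adenocarcinoma, null monolayers express Hox genes, whereas null tumoroids keep them marked and silent and induce lineage genes such as Foxp2.

It follows that each system s needs its own effect:

D(s) = log2(null expression in s / wild-type expression in s).

Averaging across systems can cancel opposite signs. When both counts approach zero, D is meaningless, so inspect counts first and call such genes unexpressed. Since a true knockout can leave Hox silent, establish deletion through EZH2 protein and overall H3K27me3.

The rule is then to keep genes with D above 0.5 and FDR below 0.05 in organoids and transplants, provided their organoid peaks at least halve. Confirm that only catalytically active EZH2 represses them again.

Hox retention is an extrapolation from one lung model, so check those promoters in the mammary maps.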